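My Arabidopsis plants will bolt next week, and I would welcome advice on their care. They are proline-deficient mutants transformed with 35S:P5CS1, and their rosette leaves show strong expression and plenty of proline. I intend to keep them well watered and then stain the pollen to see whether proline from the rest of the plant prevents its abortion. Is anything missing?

All your measurements predate flowering, when 35S-driven P5CS can fall silent and leave no extra proline to test. Discarding affected lines could cost you every one. Instead, give 100 mM NaCl (5.84 g per liter) twice weekly from flowering onset until you finish, which can restore floral proline. Grow transgenics, untransformed mutants and wild type with and without salt. Evidence for this is limited, so confirm that salted transgenic inflorescences clearly exceed salted mutants in proline and approach unstressed wild type. Lower the dose if wild-type pollen suffers.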